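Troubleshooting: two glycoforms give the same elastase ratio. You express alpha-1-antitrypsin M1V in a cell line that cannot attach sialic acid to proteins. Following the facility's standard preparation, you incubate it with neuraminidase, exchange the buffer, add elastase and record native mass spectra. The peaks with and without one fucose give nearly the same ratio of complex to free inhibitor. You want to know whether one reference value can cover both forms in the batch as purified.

The usual approach is to let the digested sample stand for the starting protein, and its flaw is that digestion can change binding. In sialylated M1V, core fucose favors elastase complexes, apparently by repositioning the glycan's sialylated tips near the reactive center loop. Neuraminidase leaves the fucose attached but abolishes that advantage, so equal ratios after digestion can hide a real difference.

That problem requires sialic acid on the starting protein. Your cell line attaches none, so the neuraminidase had nothing to remove. The measured protein carries the same glycans as the purified batch, and equal ratios are what you should expect. Go ahead with the ordinary analysis.

1. Use the same substoichiometric elastase dose in every run, so that both free inhibitor and complex remain measurable.
2. Pair peaks that differ only by one fucose, which adds 146 Da. Find the same pair among the complexes, and check that adducts do not overlap either peak.
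3. For each glycoform, calculate R = complex intensity/free inhibitor intensity.
4. For each pair, calculate F = R(monofucosylated)/R(non-fucosylated). Obtain its mean and uncertainty from at least three independent experiments.
5. If F and its uncertainty lie within your assay tolerance around one, assign both forms a single reference. If the interval is too wide to decide, add replicates.
6. Record the variant, expression host and elastase dose with that value. Report it as an intensity ratio, since it is not an equilibrium binding constant.

There is no fault to correct, and this batch needs no additional comparison with undigested protein. The reference applies to your unsialylated material. If you later move to plasma protein or a host that sialylates, measure the two forms without digestion and give them separate references.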